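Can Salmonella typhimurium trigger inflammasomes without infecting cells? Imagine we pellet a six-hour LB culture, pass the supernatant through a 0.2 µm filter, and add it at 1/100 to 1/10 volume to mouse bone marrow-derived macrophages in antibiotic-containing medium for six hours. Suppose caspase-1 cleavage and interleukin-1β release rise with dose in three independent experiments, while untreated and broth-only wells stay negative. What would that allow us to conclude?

I first want to know what reaches the macrophages after each step. Spinning removes most bacteria, and an intact 0.2 µm filter retains the rest. Could a few survivors cause a hidden infection? They would have to get through a faulty filter in three experiments and then, in antibiotic-containing medium, infect enough cells within six hours to give visible caspase-1 cleavage. That is very unlikely, and plating some filtrate would document it. The filter may also adsorb protein and trap larger vesicles, but that would weaken the response.

Next I consider the things that come along for the ride. LB contains yeast extract and peptides that could stimulate macrophages, filters can shed wetting agents, and a tenth-volume addition dilutes the medium. The negative broth wells argue against broth or dilution being sufficient, and cover the filter too if that broth is filtered alike. Spent LB differs somewhat in pH and metabolites, but at a ten- to hundredfold dilution in buffered medium I wouldn't expect this to activate caspase-1. The antibiotics are also in the negative wells, and there are essentially no bacteria left for them to lyse.

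Finally, the filtrate contains LPS, flagellin, outer membrane vesicles and material from bacteria that died in culture. Could I simply be seeing LPS priming, with pro-IL-1β leaking from damaged cells? That would be a concern with an immunoassay alone, but dose-dependent caspase-1 cleavage shows that the activation step has occurred too. These bacterial products are candidate causes, and any of them would fit the claim being tested.

I would conclude that, under these conditions, material released by Salmonella is sufficient to trigger inflammasome activation and IL-1β release in mouse macrophages without infection. The experiment leaves open which component and sensor are responsible, whether release is active secretion, and how much this route contributes in an animal.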